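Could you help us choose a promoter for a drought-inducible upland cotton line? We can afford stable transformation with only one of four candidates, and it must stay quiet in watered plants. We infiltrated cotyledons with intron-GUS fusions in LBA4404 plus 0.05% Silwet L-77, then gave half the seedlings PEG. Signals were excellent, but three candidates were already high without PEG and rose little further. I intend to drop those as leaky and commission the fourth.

Hold the order until you have retested all four in EHA105 with 0.01% Tween 20. Both LBA4404 and Silwet stimulate wound-responsive transcription, and many drought promoters also answer to wounding. Your watered controls may therefore be switched on already, inflating the baseline and shrinking the apparent induction.

1. Transfer every fusion and a promoterless control into EHA105, and omit Silwet. Budget for about fourfold less signal from the strain change, plus some loss from changing surfactant. The evidence for that figure is slim, so pilot your weakest candidate. GV3101 is gentler still, but sacrifices around nine tenths of LBA4404's signal.

2. Inoculate at least three seedlings per construct and treatment identically. Subtract the matching promoterless activity, then divide net activity with PEG by net activity without it. Avoid ratios when the baseline is indistinguishable from background.

3. Measure the remaining stress by qRT-PCR of GhWRKY40 against GhUBQ7. Calculate 2^(−ΔΔCt) for inoculated versus untreated seedlings, both without PEG.

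4. Commission the candidate that now combines a low baseline with strong induced activity, and confirm its behavior in the stable lines.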